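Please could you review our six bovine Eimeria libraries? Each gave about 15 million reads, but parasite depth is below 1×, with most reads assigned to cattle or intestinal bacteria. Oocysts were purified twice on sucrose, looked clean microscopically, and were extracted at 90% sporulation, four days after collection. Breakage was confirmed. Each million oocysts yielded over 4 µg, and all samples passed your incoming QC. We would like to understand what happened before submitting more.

The likeliest cause is cattle and bacterial DNA carried on and around freshly collected oocysts, which survives sucrose flotation and is invisible microscopically. Four days probably left it too little time to decay. Your yield supports this: a million sporulated oocysts should contain only about 0.5 µg, so 4 µg suggests mostly foreign DNA. Our incoming QC measures quantity and quality, so would not have detected this. Your sporulation and breakage were fine.

For the next batch, keep the oocysts agitated in 2% potassium dichromate at about 21°C for around five weeks, without freezing them first. This can greatly raise the parasite fraction in chicken E. tenella, but the benefit and timing are uncertain for bovine species, so measure Eimeria nuclear copies per nanogram by qPCR in weekly aliquots and proceed when that levels off.

Then wash out the dichromate and treat intact oocysts with fresh sodium hypochlorite, at about 1 to 2% available chlorine, for 10 to 15 minutes on ice. Wash three or four times, then recount before breaking them. Dilute well before the first spin, as oocysts can float in bleach. Expect a few hundred nanograms per million at most. If contamination persists, add a DNase treatment and inactivate it before breakage.

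Please trial one sample early, split into bleached and unbleached halves, comparing Eimeria, cattle and bacterial 16S targets by qPCR. If bleach alone suffices, you can skip the wait. A shallow run of about a million reads can then confirm the parasite fraction before you commit the rest. Judge this partly by the fall in contaminant reads, as bovine Eimeria map poorly to chicken Eimeria references.

We would not sequence the existing libraries deeper. If they are irreplaceable, bait capture could enrich them, and the current data may already provide mitochondrial sequences for species identification.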